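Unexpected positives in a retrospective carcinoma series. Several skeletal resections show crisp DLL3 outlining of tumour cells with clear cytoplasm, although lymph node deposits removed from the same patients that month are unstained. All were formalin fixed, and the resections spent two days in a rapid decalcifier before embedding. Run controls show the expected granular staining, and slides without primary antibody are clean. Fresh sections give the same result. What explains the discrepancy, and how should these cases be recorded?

The likeliest explanation is a decalcification artefact. With clone SP347, prolonged formic/hydrochloric acid can give negative cells membranous staining despite fixation, so check your clone and decalcifier. The mechanism is uncertain. Genuine DLL3 usually includes granular cytoplasmic staining. Your controls cannot exclude this, because omitting the primary only tests detection, and routine run controls never meet the acid. True site-specific expression is less likely.

To confirm, split fixed DLL3-negative tissue, give half the same two-day treatment, and stain both on one slide. New outlining establishes the artefact. Also test any undecalcified tumour from the resections, ideally adding a second clone or RNA in situ hybridisation, since acid-treated RNA is unreliable.

Record these specimens as "indeterminate, possible decalcification artefact" and exclude them from prevalence figures. Do not call them negative, because acid can also erase true staining. Report the nodes separately as negative and review all other decalcified cases. In future, use formic acid/sodium formate or EDTA, validated first on negative, low and higher expressing material.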